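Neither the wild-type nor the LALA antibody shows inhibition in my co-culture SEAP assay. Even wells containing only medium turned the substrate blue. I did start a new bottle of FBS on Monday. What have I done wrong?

My best bet is that the new FBS isn't heat-inactivated. Serum contains its own alkaline phosphatase, which turns the substrate blue without any cells and can mask inhibition by both antibodies. This run therefore tells you little about either one.

The causes worth checking, likeliest first, are:

1. The new serum has active phosphatase. Heat a thawed aliquot at 56°C for 30 minutes, timed from when it reaches temperature, and make fresh medium. Test it even if the label says heat-inactivated, because residual activity varies between lots.
2. The medium is contaminated. Bacteria and fungi make phosphatases too, so look for cloudiness or organisms under the microscope. If you find any, discard the medium and the cultures fed with it.
3. The substrate is contaminated or has deteriorated. Make a fresh batch with sterile, endotoxin-free water.

You can separate these in an hour or two without cells. At your usual volumes (typically 20 µL sample plus 180 µL substrate at 37°C), test water, serum-free medium, your current complete medium, and fresh medium made with heated or unheated new FBS. Include the old FBS if any remains.

If unheated serum turns blue and heating prevents it, you have your fix. If only the current complete medium turns blue, suspect contamination, and if water does too, it's the substrate. Should heating leave too much background, return to the old lot or reduce serum to 2 to 5% for the assay. You can also heat harvested supernatants at 65°C for 10 to 30 minutes, which SEAP tolerates much better than most other phosphatases. Try that on any saved supernatants, as it may rescue this experiment.

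For the repeat, wash the cells into the corrected medium and include medium-only, unstimulated, and stimulated no-antibody wells, plus a known inhibitor if you have one. Read at 620 to 655 nm at several times, starting around 15 minutes, because an overdeveloped plate also hides inhibition.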